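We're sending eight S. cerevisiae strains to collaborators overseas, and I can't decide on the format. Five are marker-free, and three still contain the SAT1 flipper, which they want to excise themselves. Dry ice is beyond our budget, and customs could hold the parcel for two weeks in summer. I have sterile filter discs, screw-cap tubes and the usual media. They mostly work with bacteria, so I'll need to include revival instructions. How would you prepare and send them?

I'd send dried filter discs, plus YPD slants in screw-cap tubes as backup.

1. Grow fresh patches on YPD, adding nourseothricin for the three flipper strains (10 µg/mL if that stops the parent, otherwise 75). Avoid maltose, which induces excision.
2. Load discs with a thick cell suspension, dry completely under sterile conditions, and seal in duplicate tubes.
3. Ship insulated, with desiccant, genotypes and any required import or GMO paperwork.

Include these instructions: "Place each disc on YPD (1% yeast extract, 2% each peptone, glucose and agar), wet with 50 µL sterile water, streak, and incubate at 30 °C for two to four days. Don't use LB. Revive and keep flipper strains on YPD agar with nourseothricin at [your concentration] until excision, since the cassette can excise spontaneously. Skip overnights in selective broth, where strains with the standard MAL2 flipper can grow poorly. Scrape fresh patches into 15% glycerol and freeze at −80 °C."

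Check beforehand that they have nourseothricin.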